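An activity assay on a cell extract is supposed to show whether a signalling protein is overactive. Yet kidney cells lacking Rac1 have excess activity of the contraction regulator RhoA just before division, and an ordinary culture can read as normal, because most of its cells are in other phases.

Two-hybrid binding tests can disappoint similarly. For reasons nobody knows, a true interaction may trigger the reporter in only a few colonies, and a pooled sample looks doubtful. Each measurement blends parts that behave differently, muting the interesting one.

Users often bring us this scheduling question.

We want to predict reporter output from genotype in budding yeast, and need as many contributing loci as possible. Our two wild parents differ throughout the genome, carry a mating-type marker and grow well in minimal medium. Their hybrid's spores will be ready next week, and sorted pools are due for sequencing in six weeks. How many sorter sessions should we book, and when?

Your dates depend on a blend inside each spore. An inherited block combines alleles much as an extract combines phases or a pool combines colonies. Where those alleles pull against each other, the block looks neutral and your model loses both. Our sorter cannot divide a block, but meiosis can.

Book late, and spend the first weeks on two more rounds of random bulk mating and sporulation, in large, unselected populations. This can increase both the number and the precision of loci, probably because opposing neighbours are common. Then reserve one session to collect 100,000 cells per 5% tail. Add two re-sorts, about 20 hours apart, only if time remains, since they mostly boost signals already freed. Labs report mixed benefits, so bring first-meiosis progeny too and compare the maps.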